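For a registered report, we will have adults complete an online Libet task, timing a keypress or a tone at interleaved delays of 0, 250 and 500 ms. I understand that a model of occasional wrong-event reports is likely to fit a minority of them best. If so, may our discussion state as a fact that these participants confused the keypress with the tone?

No, present it as the likely explanation. Expect that model to fit about a fifth of participants best, but ordinary lapses could also favor it, and those people may have real binding too.

Since mean shifts cannot separate such errors from binding, compare false-report and causal-inference models on each person's untrimmed trials. Look for answers clustering at the other event, as opposed to scattering on both sides. Give your results with and without that group, and write, "These participants were best fitted by a false-report model, probably because they sometimes confused the events."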